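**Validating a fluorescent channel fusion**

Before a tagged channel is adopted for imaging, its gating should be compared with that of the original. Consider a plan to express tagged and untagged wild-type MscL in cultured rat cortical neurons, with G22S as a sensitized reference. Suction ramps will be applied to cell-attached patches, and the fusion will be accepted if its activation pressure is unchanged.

Matching onsets are weak grounds for acceptance. Even G22S resembles wild type in its threshold for small, bursting partial responses. Its advantage of approximately 50 mmHg appears in full responses, the large, low-noise currents that close promptly on release. Averaging can obscure this, as can using first ramps, which anecdote suggests are often partial.

Because a fusion could behave differently, inspect about ten identical ramps in several patches per construct. Classify waveforms blind, leaving partial responses and spikes for assessing firing. Accept the tag only if per-cell full thresholds agree while G22S clearly separates.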